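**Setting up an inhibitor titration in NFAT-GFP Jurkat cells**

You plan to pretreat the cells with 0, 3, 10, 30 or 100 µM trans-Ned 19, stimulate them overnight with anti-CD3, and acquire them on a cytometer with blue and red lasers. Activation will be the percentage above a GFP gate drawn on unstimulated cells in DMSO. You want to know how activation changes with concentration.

A fixed gate counts every cell above it as activated, whether or not the light comes from GFP. In mouse CD4+ T cells, trans-Ned 19 raises the GFP-channel signal with no UV laser involved. Should Jurkat cells do likewise on your instrument, inhibition could look weaker than it is, or even resemble stimulation.

**Test.** Take parental Jurkat cells, which have no reporter, through the full pretreatment and stimulation with DMSO or 100 µM drug. Unstimulated reporter cells are a poor substitute, as they can express some GFP. Acquire both parental samples at your usual settings and apply a gate drawn on the DMSO sample. Look for a displaced peak or more events inside the gate.

**Interpretation.** Either change shows that treatment is adding signal unrelated to the reporter. Real changes in NFAT activity can still occur on top of it.

**Action.** If the parental samples agree, retain one gate. If they differ, separate gates are a practical option. Treat parental cells at all five concentrations, put a cutoff at the same upper percentile of each, and read every reporter sample against its corresponding cutoff.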